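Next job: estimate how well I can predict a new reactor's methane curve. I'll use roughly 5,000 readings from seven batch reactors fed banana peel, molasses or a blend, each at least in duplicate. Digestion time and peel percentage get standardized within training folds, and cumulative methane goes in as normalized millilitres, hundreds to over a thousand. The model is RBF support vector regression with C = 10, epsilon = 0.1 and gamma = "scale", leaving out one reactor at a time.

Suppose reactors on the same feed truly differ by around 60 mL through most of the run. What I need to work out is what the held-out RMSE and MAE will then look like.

I expect a held-out MAE of roughly 60 mL, with RMSE somewhat higher, perhaps 60–90 mL, and some variation between folds.

The model sees only time and feed, so it cannot know whether a new reactor will run high or low. When one of a duplicate pair is held out, the prediction largely follows its partner and misses by about their 60 mL separation. With three reactors on a feed, the middle one should score better than the outer ones. Thousands of readings do not average away a persistent reactor offset. A steady offset makes MAE and RMSE nearly equal, while smoothing over a steep early rise adds some larger errors that lift RMSE more.

Does the preset epsilon matter? It is measured in the target's units, so it ignores residuals below just 0.1 mL. A tenfold change gives 0.01 or 1 mL, both tiny beside 60 mL. It would need to reach tens of millilitres to alter the score appreciably, so I can leave it alone. C = 10 limits each reading's contribution, but with over 4,000 training readings and hundreds within a kernel width, the model can still span the main methane range.

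I'll report both metrics for each reactor and their averages, expecting a typical miss of about 6% where cumulative methane is near 1,000 mL, mostly from real differences between reactors.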